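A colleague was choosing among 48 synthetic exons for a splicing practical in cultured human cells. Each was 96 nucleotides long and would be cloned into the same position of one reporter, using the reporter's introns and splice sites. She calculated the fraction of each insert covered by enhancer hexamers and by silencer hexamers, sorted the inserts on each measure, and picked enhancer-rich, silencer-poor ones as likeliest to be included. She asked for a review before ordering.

The reviewer considered whether the surroundings could distort her rankings. That happens when candidates come from different genomic neighborhoods, where a pseudo-exon can look good simply because its entire region does. Exon coverage, De, is then better judged against flanking intron coverage, Di, using (De − Di) / max(De, Di).

Here, however, one reporter supplies the introns for every insert. Di is constant for each motif list, so the calculation could not improve either ordering. Her coverage rankings were appropriate, and the reviewer told her to order the inserts she had chosen.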